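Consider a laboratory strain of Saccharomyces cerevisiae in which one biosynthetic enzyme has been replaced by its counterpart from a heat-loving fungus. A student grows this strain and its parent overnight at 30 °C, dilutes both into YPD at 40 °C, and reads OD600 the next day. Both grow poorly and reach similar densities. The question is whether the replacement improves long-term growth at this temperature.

One day cannot settle this, because a thermotolerance benefit can remain invisible for a day or two, possibly while cells rely on material made at 30 °C. Keep five independent lineages of each strain at 40 °C. Every 24 hours, record OD600 and restart each at 0.1 in fresh medium. Complete about seven passages even if the first show nothing, adding more if densities still drift. Once growth is stable, compare strains by a two-sided Welch's t-test on each lineage's mean over the last three passages. Evidence on the delay's length is limited, so plot every passage.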